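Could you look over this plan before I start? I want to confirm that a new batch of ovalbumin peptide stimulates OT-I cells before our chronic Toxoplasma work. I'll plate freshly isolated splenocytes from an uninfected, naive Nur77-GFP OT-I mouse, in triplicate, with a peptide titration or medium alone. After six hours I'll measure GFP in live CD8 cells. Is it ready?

You are letting a reporter alone decide whether cells have responded, which can mislead when prior stimulation, other influences or a long delay blur its meaning. With expanded OT-I cells left for a week in chronically infected mice, GFP can be equal with and without antigen. The cause is unknown, and dye dilution against parental infection has to decide there.

Your assay, however, is a short stimulation of naive cells, the standard setting in which Nur77-GFP follows TCR signalling. There is no previous expansion, no infection and no week in which a signal could fade. At six hours the cells won't even have divided.

Run it as planned. Set the baseline on the medium-only wells and plot GFP against peptide concentration. A dose-dependent rise will show that the batch is active.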